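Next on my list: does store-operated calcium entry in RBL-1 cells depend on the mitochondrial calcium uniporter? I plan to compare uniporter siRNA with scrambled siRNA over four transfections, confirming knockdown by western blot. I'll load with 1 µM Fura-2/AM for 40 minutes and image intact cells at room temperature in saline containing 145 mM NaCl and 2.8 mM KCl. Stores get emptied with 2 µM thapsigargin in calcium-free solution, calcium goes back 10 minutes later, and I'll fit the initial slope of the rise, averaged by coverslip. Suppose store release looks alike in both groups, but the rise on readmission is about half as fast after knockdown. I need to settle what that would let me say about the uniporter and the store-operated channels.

Fura-2 reports net calcium accumulation, so it is worth asking what else could halve the slope. Your saline leaves voltage free to move, and depolarisation would slow entry through unchanged channels. However, halving entry would take a shift of roughly 30 to 40 mV. RBL-1 cells have a strong inward-rectifier potassium conductance that holds them well negative in 2.8 mM potassium, and their store-operated current is small. Uniporter knockdown generally spares the ATP supply that maintains the potassium gradient, and the scrambled cells share the transfection and calcium-free wait. A selective shift that large is possible but unlikely.

Fura-2 also buffers calcium and can accumulate in organelles, but your loading is modest and identical in both groups. A twofold difference in buffering should also distort the release transient, which looks unchanged. Thapsigargin at 2 µM for ten minutes should empty the stores in both groups and removes reuptake into them as a variable.

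Finally, mitochondria themselves remove calcium from the cytosol. Losing that sink would, at constant influx, make the rise faster, so it cannot directly explain your slower rise. Plasma membrane pumping would have to increase greatly to halve the initial slope, and that should also have shortened the release transient.

You could therefore say that the uniporter is needed for full store-operated calcium entry in intact RBL-1 cells, with knockdown roughly halving the initial rate without evidently changing store release. The likeliest explanation is that mitochondrial uptake sustains CRAC channel activity by limiting calcium-dependent inactivation. Present that as the proposed mechanism, since these data do not measure gating or show a direct interaction. If you later want to establish it, compare voltage-clamped CRAC currents under weak and strong calcium buffering, with the mitochondria kept energised. The conclusion about entry does not have to wait for that.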